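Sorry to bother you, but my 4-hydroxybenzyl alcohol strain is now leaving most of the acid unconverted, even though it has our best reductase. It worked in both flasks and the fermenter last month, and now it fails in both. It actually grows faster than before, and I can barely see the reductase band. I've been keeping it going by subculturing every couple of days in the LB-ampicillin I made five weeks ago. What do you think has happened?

Most likely, cells that lost the plasmid have taken over. Ampicillin decays in stored medium, and beta-lactamase carried over at each transfer quickly destroys the rest. That fits both the faster growth and the faint band. The other good possibility is a mutant that kept its resistance but stopped expressing the reductase.

1. Restart from a glycerol stock made before the trouble, streaking onto fresh plates with 100 µg/mL carbenicillin, which is more stable. If you have no stock, transform the original plasmid prep into fresh cells.
2. To identify the cause, plate dilutions of the failing culture with and without antibiotic. Far fewer colonies with antibiotic means plasmid loss. Similar counts point to a plasmid or host mutation, so avoid recovering your construct from that culture.
3. Test three fresh colonies in flasks beside the failing culture, checking the band and conversion before returning to the fermenter.
4. Freeze several vials of a good clone and start every run from one, with no ongoing subculturing. Add antibiotic on the day, and resuspend the seed cells in fresh medium to reduce beta-lactamase carryover.

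If fresh clones also fail, sequence the whole plasmid and remake the inducer. If they work but fade again, switch to kanamycin resistance and, for a lac-controlled system, add 0.5% glucose to seed cultures to suppress leaky expression.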